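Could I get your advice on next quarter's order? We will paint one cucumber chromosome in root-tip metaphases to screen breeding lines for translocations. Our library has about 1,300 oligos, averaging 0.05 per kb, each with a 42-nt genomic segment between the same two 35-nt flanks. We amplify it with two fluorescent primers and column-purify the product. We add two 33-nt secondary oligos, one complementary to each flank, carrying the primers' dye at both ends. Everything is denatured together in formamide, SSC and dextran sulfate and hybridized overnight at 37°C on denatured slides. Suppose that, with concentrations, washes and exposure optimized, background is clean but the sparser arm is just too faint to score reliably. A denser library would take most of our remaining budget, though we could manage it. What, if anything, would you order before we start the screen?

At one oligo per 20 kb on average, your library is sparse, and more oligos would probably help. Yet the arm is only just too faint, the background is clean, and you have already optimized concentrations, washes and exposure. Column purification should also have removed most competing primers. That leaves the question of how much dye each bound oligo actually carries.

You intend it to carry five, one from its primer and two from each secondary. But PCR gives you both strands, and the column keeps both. Each can bind its own strand of the chromosome, and their flanks are reverse complements of one another. You thus have four flank sequences on the slide and secondaries for only two. A pair of probe strands can now carry six dyes, where full coverage would allow ten. That is an upper limit, but even part of the gain could rescue an arm that only just falls short.

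I would order the two missing 33-mers, the reverse complements of your current secondaries, labeled at both ends with the same dye. You might expect the four to anneal to each other and achieve nothing. That any such pairing does not cancel the gain is an empirical point about these paints, which I could not promise from the sequences. They can all go into one hybridization.

Make a 10 µM premix of the four, add about 1 µL each of premix and probe to a final 18 to 20 µL, denature together and hybridize overnight at 37°C. Check the sparse arm beside your old mixture at identical exposure before screening. There is a good chance that two oligos are all you need to buy.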